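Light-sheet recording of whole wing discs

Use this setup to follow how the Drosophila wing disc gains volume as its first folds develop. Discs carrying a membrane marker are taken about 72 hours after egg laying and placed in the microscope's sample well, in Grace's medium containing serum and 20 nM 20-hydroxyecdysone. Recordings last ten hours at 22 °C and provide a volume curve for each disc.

1. Include adenosine deaminase at 8.3 ng/ml from dissection, using 8.3 µl of fresh 10 µg/ml enzyme per 10 ml. Even under gentle illumination, young discs may slow in standard medium, possibly because extracellular adenosine inhibits proliferation.
2. Omit methoprene, since it reportedly adds nothing here.
3. Compare late growth and mitoses against siblings given vehicle, because the evidence is qualitative and the best dose is unsettled.
4. Do this before attributing a plateau to missing insulin or an intrinsic limit. Prolonged growth with the enzyme implicates the medium.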